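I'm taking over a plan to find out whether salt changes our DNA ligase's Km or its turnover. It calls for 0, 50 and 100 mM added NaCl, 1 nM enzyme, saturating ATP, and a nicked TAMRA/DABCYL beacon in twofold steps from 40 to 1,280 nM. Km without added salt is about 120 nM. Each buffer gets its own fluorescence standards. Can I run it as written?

Half of these concentrations put a great deal of the signalling molecule into the well. I'm assuming that its copies ignore one another, and when they don't, adding material can reduce the response. Sticky protein domains can make smaller droplets, and a clearer suspension, when concentrated, possibly because they grip each other too tightly to keep growing.

My equivalent of cloudiness is the rate of brightening. If that sags at the top, Km and Vmax will both fit low. If the sag varies with salt, I could credit the enzyme with a change in the probe.

And this assay can have a ceiling. With one such beacon, the rise is delayed and rates fall past about 300 nM, without apparent inhibition on a gel up to 1,200 nM. The gel evidence is scant and the cause unproven, but I can't count on standards to correct a delay.

I'll substitute eight concentrations spanning 11–225 nM, settling for twice Km, and probe 300, 600 and 1,200 nM in each buffer. Any downturn gets a gel check before an inhibition fit. If salt pushes Km near the ceiling, I'll switch to gel time courses.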